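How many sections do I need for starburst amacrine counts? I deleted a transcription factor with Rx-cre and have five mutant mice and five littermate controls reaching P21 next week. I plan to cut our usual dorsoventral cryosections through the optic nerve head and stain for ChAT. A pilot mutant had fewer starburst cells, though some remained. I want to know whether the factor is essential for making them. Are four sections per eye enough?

Best answer: Change the plane first. Rx-cre can delete completely in nasal retina but patchily elsewhere, so dorsoventral sections include undeleted cells that make an essential gene look optional.

Mark orientation before enucleation, record left or right, and cut nasotemporally through the nerve head. Compare nasal fields with controls at equal eccentricity, reporting temporal counts separately. Evidence for this pattern is limited, so first confirm it by staining an oriented wholemount for your factor.

If starburst cells normally retain the factor, co-stain those remaining. Positive cells escaped deletion, while negative cells persist without it.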